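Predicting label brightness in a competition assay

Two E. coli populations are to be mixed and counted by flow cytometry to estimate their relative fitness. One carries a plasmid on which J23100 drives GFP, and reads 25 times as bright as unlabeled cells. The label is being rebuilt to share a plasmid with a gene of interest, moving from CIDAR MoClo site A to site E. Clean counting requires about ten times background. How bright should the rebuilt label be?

Measured fluorescence is autofluorescence, a, plus reporter signal, s. Relative brightness is B = (a + s)/a, so s = a(B - 1).

The signal scales roughly with transcription, which depends on all the DNA that RNA polymerase touches. For a minimal promoter, this includes the scar upstream of the -35 box. Identical parts therefore need not preserve s. If s falls f-fold while a stays constant, brightness becomes (a + s/f)/a = 1 + (B - 1)/f.

For J23100 moving from A to E, take f as roughly twelve. The label falls to about three times background, which is inadequate.

To hold f near one, keep the junction. Alternatively, fill the contacted region with a spacer that travels with the promoter. Polymerase reads that spacer too, so even a supposedly neutral design must be measured. Insert 36 random bases between scar and promoter in the worst context, screen about two 96-well plates, and retest and sequence clones whose geometric means match the original. Since contacts can extend farther, verify behind another junction and in the final plasmid.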